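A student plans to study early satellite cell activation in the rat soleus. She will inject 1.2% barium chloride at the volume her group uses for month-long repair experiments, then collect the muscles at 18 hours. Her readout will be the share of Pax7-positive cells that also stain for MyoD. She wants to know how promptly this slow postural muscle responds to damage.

**1. Why is a successful repair protocol not enough?**

Later recovery can conceal early depletion. In young adult mouse tibialis anterior, 50 µL leaves far fewer detectable satellite cells at 18 hours than 10 µL, which already halves the count, approximately. Yet proliferation is similar by day four. Whether rat soleus behaves likewise needs checking.

**2. What should she check?**

She should compare her usual injection, a smaller one and uninjured muscle at 18 hours. Sampling several levels, she should count Pax7-positive cells per fibre inside damaged regions. Spared patches get their own score, since they would flatter the smaller injection. This reveals any loss but cannot separate fluid volume from barium dose as its cause.

**3. How should she act on the counts?**

If the usual injection leaves fewer cells, she should take the smaller, provided it injures enough tissue. If they match, she should take the more uniform injury, checking against uninjured counts in case both are depleted. She should then run her experiment with that injection, reporting absolute numbers alongside activation among the remaining cells.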